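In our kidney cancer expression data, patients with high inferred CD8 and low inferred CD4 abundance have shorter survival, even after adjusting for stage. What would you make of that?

It could well be real. Clear cell kidney cancer is a known exception to the rule that CD8 infiltration is favorable, and heavily infiltrated tumors often contain exhausted T cells and suppressive macrophages. I would trust the high CD8 more than the low CD4, because their signatures overlap and deconvolution can inflate one at the expense of the other.

First, see whether a simple CD8A and CD8B score reproduces the association. If you used linear-scale least squares and the raw CD4 and CD8 estimates correlate at -0.3 or below, a few extreme genes may be driving the split. Drop each tumor's most expressed signature gene from the whole analysis and refit, repeating until r clears that rough cutoff while checking that subset markers remain.

Then fit a Cox model with CD8 and CD4 as continuous variables, using absolute estimates, and test whether CD4 or the interaction adds anything. High and low groups can exaggerate effects, especially with optimized cutoffs.

Stage also leaves considerable confounding. Analyze histological subtypes separately, then add grade, sarcomatoid features, age and purity, allowing roughly ten deaths per parameter. Account for treatment too, since checkpoint inhibitors may change the relationship.

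If it holds, examine PDCD1, LAG3, HAVCR2 and TOX relative to CD8 abundance, as all rise with infiltration alone. Replicate in an independent cohort, such as TCGA KIRC or CPTAC, and stain a subset if you can. For now, I would report a prognostic association consistent with dysfunctional infiltration, without implying that the CD8 cells cause harm.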